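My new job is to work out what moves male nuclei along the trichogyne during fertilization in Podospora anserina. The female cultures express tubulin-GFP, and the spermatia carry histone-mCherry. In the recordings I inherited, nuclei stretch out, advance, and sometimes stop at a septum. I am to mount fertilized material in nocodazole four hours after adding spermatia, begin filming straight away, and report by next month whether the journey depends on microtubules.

Everything rests on the microtubules being gone when I press record. The familiar 50 µM from yeast will not do, because Podospora bundles can withstand 175 µM and might keep carrying nuclei. I should expect to need about 350 µM.

That means a strong stock. A 10 mM tube would bring 3.5% DMSO with it, so I will prepare 33 mM and use 10.5 µL per mL of final medium, diluted fresh and inspected for crystals. Controls get about 1.1% DMSO.

These doses have narrow support, and other labs report mixed outcomes. I will therefore first image GFP across a roughly doubling series from 30 to 350 µM and keep the lowest dose that clears bundles in time. I must judge this in trichogynes, whose bundles are thicker than those of vegetative hyphae.

Then I will film both colors together and score the fraction migrating, leading-edge speed and maximum nuclear length over entire movies, so septal pauses do not pass for arrest. If nuclei stop, recovery after washout would argue against toxicity.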